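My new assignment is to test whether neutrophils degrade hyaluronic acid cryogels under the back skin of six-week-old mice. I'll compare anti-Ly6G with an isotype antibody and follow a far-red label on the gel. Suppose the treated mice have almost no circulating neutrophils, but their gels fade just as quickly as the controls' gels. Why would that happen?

That is how this gel behaves. It degrades nearly normally under depletion, although it hardly degrades at all without the phagocyte oxidase. Blood also overstates the depletion, since something like one implant neutrophil in six is still there at day 10.

Which cell keeps the gel degrading is unsettled. Those few neutrophils could make enough oxidant, or macrophages could be using the same enzyme.

First I'll count neutrophils within and beside the gels in both groups, on day 1 and around the control half-life. I'll stain Ly6G intracellularly because the antibody hides it on the surface. Finding survivors would make the depletion inconclusive without showing that they do the work.

Next I'll follow gels for two months in gp91phox-deficient mice and matched controls, and track breakdown as cells return after irradiation and marrow transplantation. Both interventions hit macrophages too, so naming a cell would require deleting gp91phox in each lineage separately and seeing a slowdown.

If I find survivors, I'll write that the neutrophil question remains open and start the oxidase experiment.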